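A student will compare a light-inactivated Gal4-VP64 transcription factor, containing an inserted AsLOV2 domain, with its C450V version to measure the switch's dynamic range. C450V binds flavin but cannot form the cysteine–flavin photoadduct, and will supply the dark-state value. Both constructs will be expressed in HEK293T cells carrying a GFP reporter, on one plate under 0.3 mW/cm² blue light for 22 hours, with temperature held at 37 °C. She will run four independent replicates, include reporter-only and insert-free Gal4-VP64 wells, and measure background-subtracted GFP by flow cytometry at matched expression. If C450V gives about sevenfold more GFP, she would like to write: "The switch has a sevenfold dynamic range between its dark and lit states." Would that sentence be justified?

Much of the comparison is well protected. Matching expression deals with differences in abundance, reporter-only wells supply the background, and the shared plate and controlled temperature make heating or general phototoxicity poor explanations for a gap between constructs. Four replicates should show whether that gap is reproducible.

The sentence, however, needs illuminated C450V to behave like the unmodified switch in darkness, and none of the wells is dark. Losing the cysteine prevents the photoadduct, but the bound flavin still absorbs blue light. In a LOV domain without that cysteine, it can be photoreduced to the neutral semiquinone. This protonates the flavin's N5 position, as adduct formation does, and can drive a similar conformational change. Labs have reported mixed results on whether C450V itself still switches under light.

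Is your light too weak for that to matter? At 0.3 mW/cm², a typical flavin absorbs roughly one photon every 30 seconds, or a few thousand over 22 hours. Even inefficient photoreduction could therefore build up in the reducing interior of a cell, depending on how quickly the flavin reoxidises. I cannot say that it will in this construct, but the dose does not exclude it. If C450V were partly switched off, sevenfold would understate the true range. The substitution could also shift activity in darkness in either direction, so the figure is not a secure lower bound.

The insert-free wells cannot settle this, because they lack the light-sensing domain, and inserting that domain may itself change activity. Even if C450V matched them, that would not measure the switch's own dark output.

As planned, she could write only that C450V gives sevenfold more GFP than the switch under blue light. To claim a dynamic range, she should add light-shielded wells of the unmodified switch, with their own reporter-only background wells, at the same temperature and matched expression. She should then report the switch's measured dark-to-lit ratio at this light dose, and call it sevenfold only if that is the value she obtains.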